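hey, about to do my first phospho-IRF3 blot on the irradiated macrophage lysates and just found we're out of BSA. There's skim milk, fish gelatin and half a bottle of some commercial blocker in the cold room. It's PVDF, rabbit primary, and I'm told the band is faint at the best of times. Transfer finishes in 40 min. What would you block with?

I'd use the fish gelatin, at about 3% in TBST for an hour at room temperature. It works well with phospho-antibodies, whereas milk contains phosphoproteins that can raise background or cost you signal on an already faint band. Make it now so it has time to dissolve.

Incubate the primary overnight at 4°C in 1% gelatin in TBST, at the datasheet dilution (often 1:1,000). Wash in TBST and use your most sensitive substrate. Probe for total IRF3 afterward, since stripping can weaken the phospho signal.

The commercial blocker is also fine if it's in date, clean and labeled as suitable for phosphoproteins. If gelatin gives high background, block the next blot in 5% milk, rinse well, and keep milk out of the primary.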